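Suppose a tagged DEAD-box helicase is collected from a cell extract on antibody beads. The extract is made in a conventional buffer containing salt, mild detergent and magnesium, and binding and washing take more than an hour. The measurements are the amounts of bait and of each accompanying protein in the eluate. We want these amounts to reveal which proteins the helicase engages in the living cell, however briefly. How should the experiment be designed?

The magnesium in the buffer allows ATP turnover to continue after lysis. If dilution makes rebinding negligible, partner recovered per bait is roughly

R = F × exp[−(h + d)t].

Here F is the fraction initially bound, h is the rate of turnover-driven release, d is the rate of other dissociation, and t is handling time.

A motif II E→Q mutation aims to lower h. However, it can also alter the protein, reducing F or raising d, so R may fall even though RNA stays clamped.

To preserve F, use wild type and intervene only at lysis. Since hydrolysis requires magnesium, substitute 1 mM EDTA, add no ATP, and keep those conditions through the washes.

This helps only if d stays small, which rules out metal-dependent complexes. Nucleotide also lowers d for some partners and raises it for others. The model cannot predict which, and experimental support for chelation is narrow. Therefore, measure R against a negative control in EDTA, in 5 mM magnesium acetate, and in magnesium plus ATP or AMP-PNP. For discovery, analyze eluates with and without nucleotide.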